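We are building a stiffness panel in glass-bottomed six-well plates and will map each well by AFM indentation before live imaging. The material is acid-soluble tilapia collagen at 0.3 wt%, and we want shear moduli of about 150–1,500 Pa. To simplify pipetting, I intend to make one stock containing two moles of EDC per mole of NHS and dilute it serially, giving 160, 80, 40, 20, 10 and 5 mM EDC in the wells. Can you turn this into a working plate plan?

Your shared stock carries an NHS:EDC ratio of 0.5 into every well, and at that proportion stiffness does not track dose linearly. Make it fresh with ten moles of EDC per mole of NHS instead.

Then replace the twofold dilutions. With the new stock, the 5 and 10 mM wells would offer no stable gel to indent, while 160 mM would sit on the plateau, where stiffness neither gains much nor falls. Assign the wells 22, 37, 50, 65, 80 and 100 mM final EDC to cover your range.

Combine ice-cold stock with ice-cold pH 3 collagen, equalizing NaCl across wells. Add no neutralizing buffer, as the resulting fibrils would scatter light. Dispense promptly, set overnight at 25 °C, and wash with six changes of PBS lasting 40 minutes apiece.

AFM software usually reports Young's modulus, which is about three times the shear modulus for an incompressible gel. These doses rest on bulk measurements from one laboratory, so check companion gels at 22, 50 and 100 mM on a parallel-plate rheometer at 37 °C.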